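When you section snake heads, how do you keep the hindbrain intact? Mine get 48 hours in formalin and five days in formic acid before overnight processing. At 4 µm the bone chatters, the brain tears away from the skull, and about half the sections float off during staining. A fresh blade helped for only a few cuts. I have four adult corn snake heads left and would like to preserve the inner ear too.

Your heads are most likely incompletely decalcified, which would explain the chatter, rapid blade dulling and much of the tearing and lifting. Short fixation and poor wax infiltration probably contribute.

Try one head first. Remove the lower jaw, skin and snout, leaving the quadrate region and braincase intact to protect the ears. Open a small window over the forebrain and fix for four to five days in 20 volumes of formalin.

For the best inner ear, use 10 to 14% EDTA at pH 7.2 to 7.4, with agitation and changes every two or three days, allowing three to six weeks. If time matters, use 10% formic acid changed daily, probably for one to two weeks. Confirm the endpoint by radiography, or ammonium oxalate testing for acid, because the otic bone finishes late.

Wash well, then halve along the midline or cut 3 to 4 mm transverse slabs. Use a longer processing cycle with three wax changes under vacuum. A gritty block face means residual mineral, while a soft, sunken centre means poor infiltration.

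Cut chilled blocks at 5 to 6 µm onto charged slides, dry overnight at 37°C, then bake for an hour at 60°C. Your existing blocks may be salvageable with 30 to 60 minutes of surface decalcification. Rinse and collect the first few sections.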